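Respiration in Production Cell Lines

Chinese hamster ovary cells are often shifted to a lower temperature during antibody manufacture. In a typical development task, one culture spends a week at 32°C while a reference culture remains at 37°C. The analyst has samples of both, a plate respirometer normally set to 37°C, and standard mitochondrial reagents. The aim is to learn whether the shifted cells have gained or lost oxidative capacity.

A single instrument setting looks impartial, yet it rewarms only the shifted culture. Mouse white adipocytes illustrate the danger. After days at 31°C, their basal respiration is more than double that of controls at either assay temperature, whereas their greater uncoupled maximum may show only in the cool assay. Measured warm, they can appear to have spent their reserve without building capacity. The evidence is narrow, and hamster cells must be tested before the same behavior is assumed.

The test is to run both cultures side by side at 32°C and, on another plate, at 37°C. Allow about 90 minutes of CO2-free equilibration at the chosen setting. Record initial rates, titrate FCCP from a starting point of 1 µM, and add rotenone with antimycin. Remove each well's residual rate from its other readings and normalize to DNA.

Judge the cultures against each other at each setting, then test whether their difference changes between settings. A warmed culture whose basal rate nearly equals its maximum warrants particular suspicion. Equal maxima at 37°C alone settle neither capacity nor reserve.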